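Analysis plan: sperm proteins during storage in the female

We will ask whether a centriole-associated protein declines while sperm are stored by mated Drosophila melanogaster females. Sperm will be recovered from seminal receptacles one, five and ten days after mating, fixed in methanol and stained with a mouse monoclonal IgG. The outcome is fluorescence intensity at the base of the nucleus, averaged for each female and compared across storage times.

Detection will use an anti-mouse VHH nanobody, with a chicken IgY secondary as the fallback. Goat and donkey IgG conjugates are excluded because most label the centriolar region of mature sperm independently of any primary. That signal could make a lost protein appear stable, and subtracting nearby background would not remove it.

Every time point will include stored sperm exposed to the secondary only, and stored sperm given concentration-matched nonimmune mouse IgG in place of the primary. Incubations and microscope settings will be identical throughout. Immature testis cells will not be accepted as blanks, since their centrioles can remain unlabeled when those of mature sperm do not.

Intensities will be analyzed only for batches in which both controls lack a focus at the nuclear base. Otherwise, we will change the reagent or dilution and repeat. Specificity will be confirmed with a fluorescently tagged version of the protein.

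Support for these reagents is qualitative, limited to a few conjugates, and drawn from sperm taken from males. Our controls will establish whether it extends to sperm stored in females.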